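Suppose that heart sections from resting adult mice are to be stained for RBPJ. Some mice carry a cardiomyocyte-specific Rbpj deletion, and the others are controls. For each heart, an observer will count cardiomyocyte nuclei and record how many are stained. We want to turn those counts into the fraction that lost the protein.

A nucleus scores positive when it contains RBPJ and the antibody detects it. Let p be the fraction normally containing RBPJ, d the detection probability, and L the fraction losing the protein. With negligible background and equal detection across genotypes, the positive fractions are C = pd in controls and K = pd(1 − L) in knockouts. Division gives L = 1 − K/C.

Simply counting negative knockout nuclei gives 1 − K, which approaches one as d approaches zero, whatever the true loss. The ratio then fails too, because its denominator vanishes.

Everything therefore depends on keeping d high. With clone T6709, detection follows Notch activation, so d is near zero in unstressed adult heart despite the protein's presence. Amplification is no dependable remedy. Stain with a total-RBPJ antibody, such as Cell Signaling's rabbit monoclonal D10A4, and confirm that control cardiomyocytes and knockout non-myocytes are positive before applying the formula.

The premise about T6709 is qualitative, and not all laboratories find the same. Test it by measuring C with each antibody on adjacent sections.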